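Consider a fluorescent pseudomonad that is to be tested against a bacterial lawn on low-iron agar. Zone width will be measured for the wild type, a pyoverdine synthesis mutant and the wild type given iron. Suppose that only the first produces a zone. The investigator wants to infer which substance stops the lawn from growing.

Name pyoverdine only after the purified compound reproduces the zone at the producer's level. The reasoning runs as follows.

1. A zone forms wherever the colony's combined products prevent growth. Let P be pyoverdine and X any other inhibitor.
2. Mutation disables the pyoverdine pathway, and iron represses it. Both therefore remove P.
3. Assume that X also needs this pathway. This is the assumed step, though it is the likely explanation in Pseudomonas putida W15Oct28, where pyoverdine alone does not account for antagonism.
4. The wild type then supplies P and X, while both controls supply neither. The same readings follow whether P, X or their combination inhibits.
5. Separating these cases requires P without X. Apply pure pyoverdine at the colony's level on the original agar and lawn, alone and beside the mutant, with solvent and iron-loaded controls.
6. A matching zone from P alone, erased by iron loading, supports sequestration. A shortfall calls for parallel fractionation of wild-type and mutant cultures.

From the three original readings, therefore, conclude only that inhibition requires the biosynthetic gene and low iron.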